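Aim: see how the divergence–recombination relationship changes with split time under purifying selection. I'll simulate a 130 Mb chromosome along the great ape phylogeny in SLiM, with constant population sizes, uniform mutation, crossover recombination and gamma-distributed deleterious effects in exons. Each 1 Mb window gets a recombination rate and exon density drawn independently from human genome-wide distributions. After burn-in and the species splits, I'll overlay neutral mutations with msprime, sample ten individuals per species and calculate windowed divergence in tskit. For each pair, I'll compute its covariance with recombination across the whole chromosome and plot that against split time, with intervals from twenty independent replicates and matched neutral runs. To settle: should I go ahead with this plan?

Divergence between two species combines mutations accumulated since their split with those arising while lineages coalesced in the ancestor. Background selection shortens that ancestral period most where recombination is low, so a positive covariance is expected. Neutral accumulation after the split adds the same expected amount to every window. It would dilute a correlation through added noise, but leaves the expected covariance unchanged, making the chosen statistic suitable.

Exons do more than generate linked selection, since they also alter substitution directly, with an effect that grows over time. If exon density tracked recombination, this could create a trend unrelated to ancestral coalescence. Here the two are drawn independently. A single set of 130 windows will have a chance correlation of roughly 0.09 in either direction, but independent replicates of the whole procedure, including those draws, average it out and carry it into the intervals.

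Recombination could likewise affect divergence through mutagenesis or biased gene conversion, but uniform mutation and simple crossovers exclude both. Linkage across window boundaries will smooth the signal somewhat, which is a real property of the simulated chromosome. Constant population sizes remove fluctuations within branches, and matched neutral runs show the covariance arising without selection.

The msprime overlay cannot disturb the genealogies, because neutral mutations are placed on trees already shaped by selection. Ten individuals per species are ample for divergence averaged over a megabase. Species pairs share branches, so their points are not independent, but intervals obtained from whole simulation replicates respect that dependence. Incomplete lineage sorting is represented in the trees and belongs to the process being studied.

No identified risk seems likely to distort the comparison within this model, and even a nearly flat curve would be informative. With fairly high confidence, go ahead as planned.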